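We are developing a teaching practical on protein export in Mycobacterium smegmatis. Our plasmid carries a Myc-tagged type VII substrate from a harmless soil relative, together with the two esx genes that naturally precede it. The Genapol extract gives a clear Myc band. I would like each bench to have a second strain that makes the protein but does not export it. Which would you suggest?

The customary choice is a secretion motif mutant, but it can vanish from the medium while remaining fully extractable with Genapol. Your students could get two identical extract lanes.

Start instead with a plasmid lacking both esx genes. Retain the promoter, the substrate's ribosome-binding site and the unaltered Myc-tagged gene. Because the evidence is narrow and may not transfer to your species, blot cells, medium, extract and extracted pellet from both strains before term begins. Use the deletion strain if Myc is plainly present in cells and undetectable in medium and extract.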